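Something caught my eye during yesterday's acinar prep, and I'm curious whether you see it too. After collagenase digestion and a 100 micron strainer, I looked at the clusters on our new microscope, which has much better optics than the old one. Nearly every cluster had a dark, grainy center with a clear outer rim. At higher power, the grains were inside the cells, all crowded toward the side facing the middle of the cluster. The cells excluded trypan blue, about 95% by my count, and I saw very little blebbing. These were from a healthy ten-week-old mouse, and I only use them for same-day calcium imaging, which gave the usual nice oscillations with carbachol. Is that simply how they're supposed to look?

Yes, that's exactly how healthy acini should look. The grains are zymogen granules, packed with digestive enzymes and stored at the apical end of each cell, facing the tiny lumen in the middle of the cluster. They're dense and scatter light strongly, so together they look dark in brightfield. The clear rim is the basal cytoplasm, which holds the nucleus and rough ER. Your old microscope probably just blurred the distinction.

That arrangement is also a useful sign of quality, because it shows that the cells have kept their polarity and enzyme stores through digestion. With 95% trypan blue exclusion, little blebbing and your usual carbachol oscillations, there's nothing to change.

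You could put the better optics to use in two ways:

1. Save a picture as a reference for future preps, and choose clusters with that sharp contrast and a smooth outline for recording.
2. Draw separate regions over the granular and clear zones during calcium imaging. Signals typically start apically and spread basally, which you may catch at around ten frames per second or faster.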